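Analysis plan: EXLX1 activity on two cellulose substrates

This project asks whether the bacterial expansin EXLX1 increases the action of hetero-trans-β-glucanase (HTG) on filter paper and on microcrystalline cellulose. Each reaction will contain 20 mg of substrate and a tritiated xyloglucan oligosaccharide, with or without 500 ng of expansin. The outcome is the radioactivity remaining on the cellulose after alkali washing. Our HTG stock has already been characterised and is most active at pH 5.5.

The primary comparison will be made at the pH that best separates expansin from buffer, provisionally 4.5. Testing only at the enzyme's optimum would risk a false negative, since stimulation is negligible at 5.5. Moderate stimulation is expected at 6 and 6.8.

This pattern is unexplained and only narrowly established, so a pilot will cover all four values on each substrate in triplicate. We will verify pH in complete mock mixtures. For each condition, mean inactive-HTG counts will be subtracted from both arms, and R will be the expansin mean divided by the buffer mean. We will select the largest reproducible R among conditions clearly above background, then estimate the effect in fresh reactions at that pH. An R near 1 at pH 5.5 will not count as evidence of inactivity.

Both arms will contain 0.33 mg/ml bovine serum albumin, because added protein alone may keep HTG from becoming immobilised on cellulose. We will attribute an increase to expansin only if it withstands additional albumin, rises with dose, requires HTG and is absent with soluble xyloglucan as the donor.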